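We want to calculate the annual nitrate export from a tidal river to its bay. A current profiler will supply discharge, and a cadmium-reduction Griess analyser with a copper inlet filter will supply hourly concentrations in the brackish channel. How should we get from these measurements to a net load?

Ordinarily we sum discharge times concentration, L = ΣQCΔt, but that assumes unbiased concentrations. Copper filters suppress the signal by a fifth to most of its value, as established in one estuarine system, while clean standards can still pass.

With fractional loss f, each reading is (1 − f)C, so the load error is −ΣfQCΔt. Since f varies, tending to rise with salinity, it cannot be taken outside the sum. No fixed factor repairs the load. Eliminate f at its source by sampling through an all-plastic intake with a 0.45 µm polyethersulfone filter.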